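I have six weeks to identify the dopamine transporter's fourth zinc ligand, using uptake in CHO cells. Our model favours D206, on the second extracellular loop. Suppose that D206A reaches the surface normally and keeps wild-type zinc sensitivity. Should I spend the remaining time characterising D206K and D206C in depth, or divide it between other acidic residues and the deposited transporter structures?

Best answer: Ask whether a positive result would distinguish a right model from a wrong one. When a probe brings its own means of affecting the readout, it can respond in either case. Your lysine brings a charge that works over a distance, and your cysteine brings a possible new bond to zinc. Both can raise the IC50 severalfold at D206, for reasons still unsettled, so six weeks could buy you handsome curves supporting a probable non-ligand.

Take the second route. A silent alanine falls short of disproof, because some sites manage with a ligand missing, but modest effects from those two mutants can't repair the case for contact.

Begin with the coordinates. The zinc-bound cryo-EM structure has D191 joining H193, H375 and E396, with D206 almost 15 Å off. It represents one inhibitor-bound state, and labs have reached differing results, so measure both distances in whatever structures are available and compare D191A directly with D206A. Confirm surface expression and activity, cover submicromolar to millimolar zinc, and include a mutant missing an essential ligand to reveal background inhibition. Until then, list D206 as doubtful.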